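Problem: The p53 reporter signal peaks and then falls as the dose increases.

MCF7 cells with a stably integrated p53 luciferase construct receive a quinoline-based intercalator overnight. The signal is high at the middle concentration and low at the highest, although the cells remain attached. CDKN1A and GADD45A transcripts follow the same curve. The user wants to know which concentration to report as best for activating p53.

Possible cause: The compound may be destabilizing nucleosomes, which can give a bell-shaped response and raise both the reporter and endogenous targets without p53. Matching curves therefore cannot identify the driver.

Action: Establish p53 dependence before choosing a dose. Repeat luciferase and qPCR in parental cells and pooled p53-knockout clones, verifying protein loss after drug treatment. Use twofold or finer dilutions, because the peak may span only a threefold range, and normalize luminescence to cell number. Include etoposide, which spares nucleosomes and should activate only the parental reporter, and CBL0137, which damages chromatin and should activate both. Measure ethynyl uridine incorporation to see whether transcription falls globally at the top dose.

Interpretation: A peak abolished by knockout is p53-dependent. A surviving peak has a p53-independent component, so look for histone loss from chromatin, with γH2AX, comet assays and p53 serine 15 phosphorylation alongside to assess DNA damage.

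Caution: This behavior is documented in few cell lines, and not every lab sees it. Let your own knockout comparison decide.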